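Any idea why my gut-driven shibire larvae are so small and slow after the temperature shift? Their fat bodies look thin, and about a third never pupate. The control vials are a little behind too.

They are most likely starving. Blocking dynamin in the gut disrupts membrane traffic and, with time, the epithelium itself, so larvae eat or absorb less, draw down their fat bodies and may never reach the critical weight for pupation. The slight lag in controls suggests an additional problem with heat or food.

I'd work through the causes in this order.

1. The block is too long or starts too early. Try shifting for just 3 to 8 hours in feeding third instars. If you need them to pupate, shift after critical weight, roughly 8 to 12 hours into third instar at 25°C, and return them to the permissive temperature afterwards.
2. The vials are too hot, dry or crowded. Larvae normally develop faster at 29°C than at 25°C, but sustained temperatures above about 30°C become stressful. Measure the temperature in a dummy vial, humidify the incubator and use 30 to 50 larvae per vial of fresh food.
3. The driver is active outside the gut. Shibire in neurons or muscle can stop feeding directly. Sluggishness within minutes of warming that reverses on cooling points this way. Check the pattern with UAS-GFP, then add elav-GAL80 for neuronal expression or try another enterocyte driver, such as mex1-GAL4.

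The quickest way to separate these is to give shifted larvae blue yeast paste for 30 minutes, alongside driver-only and UAS-only controls. Little dye in the shibire larvae means reduced feeding, while normal intake with thin fat bodies suggests poor absorption or export. Dye throughout the body after longer feeding means a leaky gut. If controls also eat poorly, fix the culture conditions first.

For a lipid transport experiment, stain the gut and fat body together. A fatty gut beside a depleted fat body suggests an export defect. Two lean tissues fit general starvation but don't rule out blocked export, because gut droplets build up within about 6 hours of inducing a dynamin block and are strongly reduced by 24. Include briefly starved controls, match larvae by stage, and collect at the earliest time that gives your phenotype, before size differences appear.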